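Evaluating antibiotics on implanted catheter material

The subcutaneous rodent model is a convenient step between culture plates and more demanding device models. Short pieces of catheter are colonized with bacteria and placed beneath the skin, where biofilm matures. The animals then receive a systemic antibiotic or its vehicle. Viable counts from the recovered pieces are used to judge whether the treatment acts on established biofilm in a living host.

The shape and placement of the implant can decide the outcome. An intact tube supports biofilm well, but it carries no blood and becomes occluded by host tissue and immune cells. Organisms within it may escape exposure and dominate the final count, concealing some or all of a drug's activity. Treatment studies should therefore use opened pieces.

1. Divide the catheter into uniform lengths of 0.5 to 1 cm and bisect each along its long axis.
2. Coat them overnight in serum, incubate with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse.
3. Implant every piece, including controls, with the lumen facing down on the underlying tissue. Correct any that roll or overlap.
4. Begin dosing when untreated counts level off. Three days is a starting estimate that needs local confirmation, particularly in immunocompetent animals.

Support for this preparation is still modest, so test it first with vehicle and a drug expected to work. Studies of biofilm formation alone can use whole pieces, while lock therapy requires an intact vascular catheter model.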